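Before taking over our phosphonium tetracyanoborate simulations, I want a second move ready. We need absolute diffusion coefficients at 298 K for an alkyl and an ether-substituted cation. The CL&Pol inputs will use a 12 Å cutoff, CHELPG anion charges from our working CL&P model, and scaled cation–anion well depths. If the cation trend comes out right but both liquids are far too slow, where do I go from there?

A common offset suggests a common ingredient, and one of mine is fitted to data that hardly sense the innermost sites. Slack of that kind can go unnoticed in a model with fixed parameters, then grow into a large bias when a self-adjusting term is introduced. Comparisons that share the bias may still look right.

Both boxes contain the same buried boron and carbons, and the Drude dipoles probably aggravate their charge errors. The known result is anion clustering, with diffusion about four to seven times too low and the cation trend intact. I might wrongly take that trend as clearing the charges and start weakening more attractions.

Instead I'll swap the anion's CHELPG values for atomic dipole moment corrected Hirshfeld (ADCH) ones and touch nothing else. They must satisfy q_B + 4q_C + 4q_N = −1 and go in before Drude generation. Cation–cation and anion–anion well depths stay unscaled, since scaling them with ADCH makes diffusion ten to twenty times too fast. Then I'll test each liquid against its own measured density and diffusion.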